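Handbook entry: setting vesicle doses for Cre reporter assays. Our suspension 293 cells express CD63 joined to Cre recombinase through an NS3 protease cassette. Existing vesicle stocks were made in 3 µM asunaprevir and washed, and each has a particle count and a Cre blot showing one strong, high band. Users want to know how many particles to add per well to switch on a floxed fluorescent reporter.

1. Make new stocks without asunaprevir before titrating. The high band is anchored Cre, and washing or up to 72 hours of warming will not appreciably free it. Uninhibited NS3 appears slow enough to let some fusion enter vesicles before cutting.
2. Grow small inhibited and unanchored-Cre cultures alongside, to mark intact fusion and passive loading.
3. Harvest serum-free cultures at 48 hours, purify at 4°C, and use fresh or store at −80°C. Cleavage is effectively finished by isolation.
4. Blot for Cre and calculate free/(free + fusion). Match doses between batches by free Cre per particle, because particle counts ignore release.
5. Confirm that free Cre survives proteinase K unless detergent is present, since its size does not show that it is enclosed.
6. Titrate vesicles with and without about 50 µM chloroquine, checking toxicity first. Even released Cre may need help escaping endosomes.

The loading evidence is limited to Cre blots from one producer line and sets no release threshold, so blot every batch.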